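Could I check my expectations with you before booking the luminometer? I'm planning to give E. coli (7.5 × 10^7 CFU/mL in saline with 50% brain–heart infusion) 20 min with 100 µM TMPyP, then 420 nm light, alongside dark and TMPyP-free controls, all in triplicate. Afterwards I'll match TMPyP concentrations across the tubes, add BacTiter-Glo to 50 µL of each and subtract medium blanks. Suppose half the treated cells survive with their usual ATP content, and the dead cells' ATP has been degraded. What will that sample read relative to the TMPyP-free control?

BacTiter-Glo lyses the cells and uses their ATP to drive luciferase, so within its linear range the light output is proportional to the ATP present. Your cell density should be within that range, and subtracting the blanks takes care of ATP from the brain–heart infusion.

The thing I'd wonder about is the porphyrin's colour. TMPyP absorbs most strongly near 420 nm, but its weaker bands overlap the luciferase emission around 560 nm, so at 100 µM it will dim the signal somewhat. That would exaggerate killing if only the treated sample contained it. You're matching TMPyP before the reading, though, so each well loses about the same fraction of its light, and that cancels in the ratio.

That leaves the ATP itself. Half the cells contribute their usual amount and the dead half contribute none, so the treated sample should read about 50% of the TMPyP-free control after blank subtraction. The dark control should stay near 100% if TMPyP alone is harmless. Go ahead and book the luminometer.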